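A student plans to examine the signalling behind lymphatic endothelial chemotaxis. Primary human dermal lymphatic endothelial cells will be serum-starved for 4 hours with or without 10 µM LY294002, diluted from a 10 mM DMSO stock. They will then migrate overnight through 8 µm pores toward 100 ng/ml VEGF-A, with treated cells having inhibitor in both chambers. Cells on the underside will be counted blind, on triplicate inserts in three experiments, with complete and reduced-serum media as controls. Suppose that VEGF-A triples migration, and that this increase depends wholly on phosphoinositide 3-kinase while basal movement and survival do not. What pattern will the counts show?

VEGF-A will give about three times the basal count in untreated cells, and LY294002 will bring that back to about the basal level. If the reduced-serum control is set to 1, the counts will be roughly 3 for VEGF-A alone and 1 for VEGF-A with inhibitor. Inhibitor-treated cells without VEGF-A will also be near 1. Complete medium should give clear migration above baseline, confirming that the cells can respond.

LY294002 at 10 µM is a standard concentration for inhibiting phosphoinositide 3-kinase in cells. The pretreatment establishes the block before the cells meet VEGF-A, and having the drug in both chambers maintains it as they cross. Because the whole VEGF-A increase depends on this enzyme, essentially all of that increase is lost. Basal movement and survival do not depend on it, so the cells remain alive and continue to cross at their background rate.

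The treated cells also receive DMSO, which can impair movement at high concentrations. However, diluting 10 mM to 10 µM leaves only 0.1%, a level that endothelial cells ordinarily tolerate well overnight. It could not plausibly account for a two-thirds drop in the count.

For example, if 50 cells per field cross in reduced serum, about 150 will cross toward VEGF-A and about 50 will do so with inhibitor. That is a fall of about 67% in total migration and close to 100% in the VEGF-A-induced part.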